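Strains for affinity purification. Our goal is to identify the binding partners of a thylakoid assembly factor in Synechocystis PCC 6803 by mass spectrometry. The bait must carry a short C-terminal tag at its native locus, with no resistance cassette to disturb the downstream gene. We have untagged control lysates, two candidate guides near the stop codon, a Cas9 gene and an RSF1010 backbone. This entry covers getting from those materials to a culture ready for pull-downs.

1. Assemble Ptrc, its 5′ UTR, the constant region, riboswitch B and untagged Cas9, in that order. This choice matters most. Leak kills transformants, but minimizing expression leaves too little Cas9 for roughly twenty chromosome copies, and leftover untagged bait competes for partners. PconII designs edit poorly, and riboswitch C is both weak and leaky. Copy the promoter and leader together, since their effects have not been separated. You need neither LacI nor IPTG.
2. Add the guide and a donor with arms of about 350 bp. The edit should disrupt the target so that repaired copies escape cutting.
3. Add PnrsB driving LVA-tagged MazF for later curing. The tag limits premature killing, and the chromosome supplies the nickel regulators.
4. Select transformants without inducer, alongside a control lacking Cas9 expression. Far fewer colonies than the control suggests leak.
5. Suspend three fresh colonies separately to an OD730 of 0.2. Plate fivefold dilutions with and without 0.25 mM theophylline, and treat the control likewise. More inducer can cost survival without improving editing. Expect heavy killing, since little killing suggests weak cutting or escape mutations.
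6. After 10–14 days, screen green, unbleached colonies by PCR for loss of the wild-type allele. Restreak mixed colonies on inducer to finish segregation.
7. Rank designs by the fraction surviving induction multiplied by the fraction of survivors edited. The supporting evidence covers few loci, so check yours.
8. If editing fails, change the guide first. If its position is fixed, try LVA-tagged Cas9 for an overly strong guide. For a weak guide, try riboswitch E*, which gives more output and more leak, with Ptrc weakened by the −10 box of BBa_J23104.
9. Plate on nickel, because RSF1010 persists without selection. Expect roughly a quarter to three quarters of colonies to lose it, and confirm loss before growing cells for purification.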